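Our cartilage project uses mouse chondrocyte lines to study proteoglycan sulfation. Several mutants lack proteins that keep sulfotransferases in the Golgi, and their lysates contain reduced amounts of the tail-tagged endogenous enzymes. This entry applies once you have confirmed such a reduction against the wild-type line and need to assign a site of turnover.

1. Keep bafilomycin A1 out of cultures intended for fractionation. Long treatments can strand rescued enzyme in the Golgi, apparently by hindering export, even when it normally reaches lysosomes.
2. Prepare each genotype both untreated and with 24 hours of E64d, leupeptin and pepstatin A before harvest. Never skip this pairing, because ongoing digestion can hide delivery.
3. Load with dextran-coated magnetite for 24 hours, then chase for the final 24 hours so that it reaches lysosomes.
4. Break cells without detergent to preserve organelles, and collect lysosomes magnetically from the postnuclear supernatant. Test Golgi and endoplasmic reticulum markers, since carryover can mimic delivery.
5. Take long exposures of uncut blots, because small tagged remnants can reveal what microscopy misses. Correct for recovery with a lysosomal membrane marker.
6. Look for mutant enrichment with fragments, or enrichment uncovered by inhibitors, since wild-type lysosomes may also hold some enzyme.
7. Stain both sets alongside enzyme-null cells to exclude antibody artifacts. Record negative findings as inconclusive, because the inhibitors' effectiveness varies by line.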